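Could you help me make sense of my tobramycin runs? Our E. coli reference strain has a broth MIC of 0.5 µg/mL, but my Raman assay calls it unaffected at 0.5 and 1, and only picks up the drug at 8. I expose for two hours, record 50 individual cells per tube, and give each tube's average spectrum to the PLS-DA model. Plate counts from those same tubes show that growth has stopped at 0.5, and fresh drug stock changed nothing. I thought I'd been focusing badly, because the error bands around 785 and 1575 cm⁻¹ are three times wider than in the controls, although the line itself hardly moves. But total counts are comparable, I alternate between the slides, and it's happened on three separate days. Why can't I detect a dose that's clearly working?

Averaging is probably hiding the response. Both 785 and 1575 cm⁻¹ are nucleic acid bands. Near the MIC, they can rise in some cells, fall in others and stay unchanged in the rest, so the spread grows while the mean hardly moves. Poor focus would affect other bands and total counts too.

I'd work in this order:

1. Confirm that this happens with tobramycin in your existing data. Plot each cell's normalised 785 area against its 1575 area, by dose and day. Look for a diagonal cloud extending both sides of the controls. If only a few cells stand out, inspect them for spikes or clumps.
2. Classify cells individually. Subtract the same strain's same-day control mean from every normalised spectrum, controls included. Train a radial-kernel support vector machine on untreated versus inhibited cultures, since linear PLS-DA can't separate both tails from the centre. Include low inhibitory doses, or it may recognise only severe damage. Call each tube by majority vote, comparing against averaging on held-out days. Expect close votes around the MIC. Alternatively, add each tube's spread, or the fraction of cells outside the control range, to your PLS-DA.
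3. Consider the timing. An MIC reflects overnight growth, and division can stop before composition changes much. If neither approach separates the tubes, sample at two, three and four hours.

Next run, use 0, 0.25, 0.5, 1, 2 and 8 µg/mL and see where the vote flips. Fifty cells per tube should suffice for voting, or about 100 for estimating spread. Start from exponential cultures, set your threshold beforehand and keep the paired plate counts. A resistant strain, which should look untreated, would show whether the response really tracks susceptibility.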